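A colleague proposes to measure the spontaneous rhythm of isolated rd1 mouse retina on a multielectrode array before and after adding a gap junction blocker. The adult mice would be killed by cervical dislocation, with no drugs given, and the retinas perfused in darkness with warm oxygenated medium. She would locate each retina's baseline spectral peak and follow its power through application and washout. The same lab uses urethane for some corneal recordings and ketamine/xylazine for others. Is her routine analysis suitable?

It is. Anaesthetic choice matters when recording from the cornea of living adult rd1 mice, where urethane gives a peak near 7-8 Hz, about 1 Hz wide, and ketamine/xylazine gives one at roughly 10-15 Hz, about 5 Hz wide. Frequency bands cannot be carried from one to the other.

Her retinas will never encounter either drug, however, and each supplies its own reference under the same perfusion conditions. She should define the band from each baseline, compare its power before, during and after the blocker, and proceed as proposed.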